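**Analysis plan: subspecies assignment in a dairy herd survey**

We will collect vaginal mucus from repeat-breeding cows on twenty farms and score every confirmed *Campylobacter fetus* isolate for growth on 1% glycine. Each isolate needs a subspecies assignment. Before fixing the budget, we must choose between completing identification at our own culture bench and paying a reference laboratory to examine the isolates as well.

Bench results will count as presumptive, because *venerealis*, including biovar intermedius, can grow at 1% and pass for *fetus*. This tolerance is thinly documented, and its prevalence is unknown.

For interim calls, we will run genotyped controls of both subspecies, including intermedius, on our medium at 0, 1.0, 1.1, 1.2 and 1.5% glycine, using standardized inocula and blindly read duplicates. Our first candidate rule for *fetus*, growth above 1.1%, is unproven and will be adjusted to the gap between controls. Overlap or inconsistent duplicates will mean "undetermined."

Because these are bovine reproductive isolates, we will fund reference laboratory genotyping for every one.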